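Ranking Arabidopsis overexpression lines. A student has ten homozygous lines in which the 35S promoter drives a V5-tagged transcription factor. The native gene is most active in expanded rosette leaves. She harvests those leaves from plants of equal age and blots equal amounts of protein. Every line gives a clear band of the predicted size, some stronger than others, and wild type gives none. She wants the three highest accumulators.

Rejecting this blot simply because it used leaves would waste a sound result. Leaves mislead when they degrade a constitutively transcribed factor that survives in the organs where its gene normally acts. That situation calls for sampling those organs and testing blanks with MG132 in living cells. Here the native gene peaks in the very tissue harvested, and every line shows the protein. The student should quantify unsaturated bands, normalize each to total protein in its lane, confirm the order in sibling plants and keep the top three.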